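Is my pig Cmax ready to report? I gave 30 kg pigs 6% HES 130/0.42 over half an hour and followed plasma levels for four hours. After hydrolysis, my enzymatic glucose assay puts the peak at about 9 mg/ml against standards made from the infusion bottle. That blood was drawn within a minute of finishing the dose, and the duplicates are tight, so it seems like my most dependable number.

Your peak is probably too low. The enzyme sees only unsubstituted glucose, and circulating HES becomes more heavily substituted than the bottled material. Most of that shift happens during the half-hour infusion, so drawing promptly afterward cannot avoid it.

Reassay the sample and standard hydrolysates with o-toluidine, which measures total glucose, and report those concentrations throughout. Expect values roughly 15–30% higher from Cmax through four hours, and never force the assays to match at the peak. Evidence for that range is limited, so measure your own gap.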